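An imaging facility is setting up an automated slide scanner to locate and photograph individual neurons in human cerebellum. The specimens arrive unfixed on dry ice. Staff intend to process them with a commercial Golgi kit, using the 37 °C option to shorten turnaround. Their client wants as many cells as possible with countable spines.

**1. Why will that schedule disappoint?**

Thawed, unfixed brain degrades itself rapidly when warm, even with kit reagents. The scanner would find few neurons and almost no spines.

**2. What should staff do instead?**

They should immerse barely thawed 3 mm slices in prechilled impregnation solution and hold them in ice water, in darkness, for about 30 days, with cold solution changes. Expect several times more neurons.

**3. What is the cost?**

Filling is slower, and visible dendrites are somewhat shorter. Evidence is limited, so staff should verify the gain on matched pieces from one donor.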